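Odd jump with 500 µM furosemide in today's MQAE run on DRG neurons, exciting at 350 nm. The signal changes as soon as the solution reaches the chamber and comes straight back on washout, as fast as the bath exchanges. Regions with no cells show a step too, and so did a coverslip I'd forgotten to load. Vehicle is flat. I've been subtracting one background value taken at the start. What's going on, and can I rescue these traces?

You're seeing furosemide's own fluorescence, which is excited near 350 nm. The step on the unloaded coverslip shows that it doesn't need MQAE, and a single starting background can't remove it.

The traces are probably recoverable. Subtract a nearby cell-free region frame by frame from the raw data, then recalculate F/F0. Furosemide also absorbs excitation light, and large somata displace fluorescent bath, so distrust any remaining step that tracks solution exchange. Slower changes that persist just after washout are more credible.

Next time, try 10 µM bumetanide if NKCC1 is your target. It also fluoresces, but should interfere less at that dose, so check it on unloaded cells. If you need furosemide, compare readings before application and immediately after washout.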